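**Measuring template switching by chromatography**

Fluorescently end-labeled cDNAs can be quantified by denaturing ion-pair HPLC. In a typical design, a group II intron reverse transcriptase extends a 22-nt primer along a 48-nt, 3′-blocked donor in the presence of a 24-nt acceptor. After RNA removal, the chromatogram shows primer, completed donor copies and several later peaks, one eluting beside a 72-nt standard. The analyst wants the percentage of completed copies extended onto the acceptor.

Most analysts first integrate the 72-nt peak and call it acceptor product. This can overestimate switching, because retention does not establish sequence. The enzyme can enter a second donor internally or at its blocked end, and free primer may initiate directly at template ends. Some of these products can coelute with the intended one.

Collect every longer-product fraction and sequence it, using amplification that needs no acceptor sequence. Record its fluorescence area, I. Among all its reads, find the proportion c that begin with a correctly primed, complete donor copy, and the proportion a that both begin this way and continue into acceptor. Let U be the area of completed, unswitched copies, including those with non-templated additions. Then:

Percent switched to acceptor = 100 × Σ(I × a) / [U + Σ(I × c)]

Evidence for mixed products rests on one enzyme, and this unvalidated calculation inherits any amplification bias. Check it against no-acceptor and primer-plus-acceptor reactions, inspecting the former at both 72 and 96 nt. Without sequences, report the longer-product share as an upper bound.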